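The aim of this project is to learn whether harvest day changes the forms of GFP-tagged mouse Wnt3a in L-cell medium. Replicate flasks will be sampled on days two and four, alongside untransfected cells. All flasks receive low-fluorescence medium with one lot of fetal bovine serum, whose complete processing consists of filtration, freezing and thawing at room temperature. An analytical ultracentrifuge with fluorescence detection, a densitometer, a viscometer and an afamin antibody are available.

Proceed with a standard sedimentation comparison of the two harvests, using the serum as supplied. Extra serum conditions are warranted when serum has been inactivated at 56 °C, which reduces the Wnt3a–afamin complex and leaves mainly high-molecular-weight material. This lot has only been filtered, frozen and thawed, so neither a heating comparison nor afamin supplementation is needed.

1. Clear each harvest of cells and load it without concentrating it or adding detergent, as either could change the assemblies. Handle both days identically.
2. Collect fluorescence scans at 20 °C and 42,000 rpm, including untransfected medium from each day.
3. Measure each medium's density ρ and viscosity η. Fit c(s), then standardize with s20,w = s × (η/ηw) × (1 − v̄ρw)/(1 − v̄ρ), where v̄ is partial specific volume and the subscript w refers to water at 20 °C.
4. Set aside the albumin-associated signal near 4.2 S after confirming it in the untransfected controls. Read the 7.0 S peak as afamin-bound Wnt3a, the 9.6 S peak as a probable trimer, and faster material as larger assemblies. Little or no monomer is anticipated.
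5. Verify the 7.0 S assignment by checking that it shrinks in an aliquot immunodepleted of afamin.
6. Express each region as a fraction of total area, keeping the boundaries fixed across samples. This is the primary outcome, since peak height would undercount broadly distributed material.
7. Calculate the change from day two to day four within each flask, and report the mean change with its confidence interval.

A prominent afamin peak holding roughly a third of the signal, with about half in heavier forms, is normal for this serum and calls for no troubleshooting. The larger species will be reported by sedimentation range alone, because their positions depend on dilution and some may include serum proteins. Conclusions will be limited to tagged mouse Wnt3a in this cell line.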